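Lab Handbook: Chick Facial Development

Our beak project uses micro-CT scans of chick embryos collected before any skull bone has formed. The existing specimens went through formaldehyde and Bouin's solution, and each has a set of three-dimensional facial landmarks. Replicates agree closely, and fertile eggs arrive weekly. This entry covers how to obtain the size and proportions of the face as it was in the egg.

Measure how much our processing shrinks the face before quoting any living size. Close replicates cannot reveal a loss that they all share. Young mouse heads can lose about a quarter of their linear size in Bouin's, beyond the commonly assumed 10–20%. Their divisor, 0.735, is thinly supported, and labs disagree, so chicks need their own check.

1. Divide each batch of embryos between our current protocol and overnight 4% formaldehyde containing either 5% or 1% glutaraldehyde. Record somite stage. This separates fixative effects from batch and age.
2. Take submerged photographs of each embryo fresh, fixed, and after its scan, always in the same pose. The fresh image matters most, because it stands in for life and cannot be taken later.
3. Digitize the same landmarks each time and calculate retention = processed mean centroid size / fresh mean centroid size. Doing this at both steps shows where the loss occurs.
4. Calculate living size = scanned size / retention after scanning. A face that lost a quarter must be enlarged by a third, so adding the lost percentage is insufficient. Centroid size is a length and needs no cube root. Using a photographic factor on scans assumes that all axes shrink similarly.
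5. Align the landmarks, remove stage effects by regression, and compute each specimen's Procrustes distance from its own fresh shape. Good size retention does not guarantee good shape. In mice, the 1% mixture keeps nearly all the size but can distort during scanning in air. The 5% mixture, with an hour in iodinated contrast agent, is the better starting candidate.
6. Set up and measure about ten embryos again on different days. Processing effects must exceed this error, and a changed resting posture can imitate distortion.
7. Record raw size, retention, and the rounded estimate, and correct each fixative group before pooling. Otherwise, preparation differences will look biological.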